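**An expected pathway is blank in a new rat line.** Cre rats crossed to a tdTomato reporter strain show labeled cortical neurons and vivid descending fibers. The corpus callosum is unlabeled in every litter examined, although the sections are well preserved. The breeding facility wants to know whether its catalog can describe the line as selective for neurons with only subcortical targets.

**Hold that description until you have traced from one side.** Vivid bundles do not show that the reporter can reveal fine, isolated axons. Inject one hemisphere with a high-expression Cre-dependent GFP AAV, making some injections large. After three to four weeks, check that green somata are reporter-positive and stay within the intended layer and side. Examine consecutive sections through the opposite cortex as well as the callosum, since terminal branches may be the only visible sign. The evidence for this failure comes from one mouse line, so let the injections show whether it affects your rats.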